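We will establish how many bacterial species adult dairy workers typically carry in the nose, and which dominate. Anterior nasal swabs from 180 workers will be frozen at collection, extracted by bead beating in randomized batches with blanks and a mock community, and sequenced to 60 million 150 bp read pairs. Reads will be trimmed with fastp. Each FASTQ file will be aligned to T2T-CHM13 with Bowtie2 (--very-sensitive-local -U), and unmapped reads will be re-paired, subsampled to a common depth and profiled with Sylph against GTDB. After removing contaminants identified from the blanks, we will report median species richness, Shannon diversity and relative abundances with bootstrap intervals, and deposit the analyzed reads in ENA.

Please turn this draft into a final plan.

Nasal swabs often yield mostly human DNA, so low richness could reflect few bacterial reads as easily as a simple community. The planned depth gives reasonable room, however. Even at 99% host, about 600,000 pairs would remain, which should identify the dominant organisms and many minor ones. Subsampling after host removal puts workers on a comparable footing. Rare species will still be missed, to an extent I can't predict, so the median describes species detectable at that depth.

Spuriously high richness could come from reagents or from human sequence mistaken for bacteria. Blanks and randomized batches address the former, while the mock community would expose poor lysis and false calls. A mock has neither a swab's human background nor its many scarce species, however, so what would show whether the count depends on how human reads are removed? Nothing in the draft would. A lenient filter might leave sequence that supports false species, while sensitive local alignment might remove enough bacterial reads to hide real ones.

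Only experimental results, still few, suggest how much the choice can matter, as principles give no figure. Richness after this strict filter can be around a third of that after default alignment, even though abundance profiles look nearly the same. Which count is nearer the truth remains unsettled, but processing the same swabs both ways will reveal any gap.

The final plan keeps the laboratory work and adds a default end-to-end Bowtie2 run against the same reference. Give both outputs identical subsampling, profiling and contaminant removal. Report both sets of richness, Shannon diversity and abundances, with each worker's fractional change in richness. Send only the strictly filtered version to ENA.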